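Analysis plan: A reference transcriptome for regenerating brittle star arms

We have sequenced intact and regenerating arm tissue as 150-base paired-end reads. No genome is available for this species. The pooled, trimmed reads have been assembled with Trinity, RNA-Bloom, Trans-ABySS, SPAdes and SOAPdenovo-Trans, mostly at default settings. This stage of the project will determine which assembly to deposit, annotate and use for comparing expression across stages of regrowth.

Rationale. No single score will decide the selection, because naming the score would come close to naming the winner. RSEM-EVAL tends to reward completeness, and heavily duplicated or misassembled candidates can score well in spite of its size penalty. TransRate tends to reward correctness and low duplication while overlooking fragmentation. They can order assemblers almost oppositely. Findings vary among laboratories and with settings, so we will examine whether they conflict here.

Step 1. We will apply a 200-base minimum to every assembly, compute both scores from identical reads, and tabulate the two rankings.

Step 2. We will list single-copy, duplicated, fragmented and missing BUSCO fractions separately. Total completeness is no safeguard against bloat, because it includes duplicated genes.

Step 3. We will assess redundancy from duplicated BUSCOs and TransRate's fraction of uncovered bases. A few percent duplication suggests a lean assembly, whereas a third suggests a very redundant one. True isoforms and paralogs also contribute, so candidates will be judged against each other.

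Step 4. We will assess full-length recovery from complete BUSCOs and known echinoderm proteins covered almost entirely by one contig. Coverage will not be pooled across contigs, as pooling hides fragmentation.

Step 5. Where the scores disagree, the measurements from steps 3 and 4 will decide. We will exclude clearly fragmented or incomplete candidates and select the least redundant among those of similar completeness.

Step 6. If all sufficiently complete candidates are redundant, we will cluster them and repeat the evaluation. Falling duplication with complete genes retained will count as success, even if RSEM-EVAL worsens. Whichever assembly is selected, we will inspect contigs matching unrelated proteins, since lean assemblies can contain chimeras.

Reporting. We will publish both scores and the trade-off accepted, noting that the effects of this selection and cleanup on annotation and expression accuracy have not been tested.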